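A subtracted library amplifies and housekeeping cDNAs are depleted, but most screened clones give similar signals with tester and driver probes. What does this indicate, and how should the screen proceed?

Most likely the subtraction worked, but shared cDNAs dominate the library. This is common when the samples differ in few genes, and housekeeping depletion does not guarantee enrichment of differential ones. Unsubtracted probes also miss rare transcripts, so equally faint signals are inconclusive.

1. Rescreen duplicate blots of PCR-amplified inserts with forward and reverse subtracted probes of equal activity, which are much more sensitive.
2. Remove the adapters from those probes by restriction digestion and cleanup, and block with adapter oligonucleotides. Otherwise, shared ends can light up every spot. Include a housekeeping insert, an unrelated insert with the same adapters and, if available, a known induced gene. Signal on the unrelated insert means you need better blocking or more stringent washes.
3. Keep clones at least threefold stronger with the forward probe, favoring those above fivefold. Drop those that are strong with both.
4. Sequence the candidates and confirm them by qPCR on independent RNA, testing 10 to 20 before scaling up.

If roughly 5 to 10% are real, simply screen more, perhaps 500 to 1,000 colonies. If the yield is lower, use mirror orientation selection, which removes much of the random background, or repeat the subtraction with more driver. A longer first hybridization, up to about 45 hours, may also improve enrichment, but raise polyethylene glycol from 5% to 15% for the second, or annealing can stall and leave no library. If nothing validates, the differences may be too small for subtraction, and RNA-seq or a better sampling time is the next move.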